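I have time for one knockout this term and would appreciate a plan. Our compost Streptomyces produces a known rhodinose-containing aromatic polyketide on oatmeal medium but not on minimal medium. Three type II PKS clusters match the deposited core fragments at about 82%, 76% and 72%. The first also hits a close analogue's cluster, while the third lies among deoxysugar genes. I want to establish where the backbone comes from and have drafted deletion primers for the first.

Hold the primer order, because the third cluster may make both backbone and sugar. Moderate core identities chiefly reflect shared descent, and a true producer can rank last throughout without any hit to an analogue.

First, use characterized rhodinose enzymes from the urdamycin pathway as tblastn queries against the full genome. Look for an intact set together with a glycosyltransferase.

If that set is unique to the third cluster, and its minimal PKS is complete, provisionally assign the whole compound there. The first cluster's score is no reason to keep it as the backbone donor. Only a missing function or contrary experiment would justify two clusters.

Next, measure all three ketosynthase transcripts on both media. Spend your knockout on the one that follows production, and include complementation. In the extracts, also follow N-acetylcysteine adducts at the parent mass plus 163.03 or 161.01 Da.

Other groups' experience is mixed, and gene location may mislead in your strain. Trust the assignment once you have seen production lost and restored.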